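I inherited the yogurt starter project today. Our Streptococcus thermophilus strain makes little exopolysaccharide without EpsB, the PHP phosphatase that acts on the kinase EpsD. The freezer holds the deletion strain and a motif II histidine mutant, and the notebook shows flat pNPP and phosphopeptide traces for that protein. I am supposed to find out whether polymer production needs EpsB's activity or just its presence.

Most people would put that mutant straight into the deletion strain. But what would I learn if it rescued? Losing a metal ligand can abolish activity on small substrates while leaving enough to strip the kinase, given time. I could end up calling ordinary catalysis scaffolding.

So I need a mutant that fails on EpsD itself. I'll also change the motif III catalytic arginine to alanine. That is the better bet, though the evidence is narrow enough that I must test it too.

I'll purify autophosphorylated kinase domain from E. coli and mix 5 µg with 5 µg of each phosphatase in 50 µl, at pH 8 with 1 mM manganese chloride, for two hours at 37°C. Wild-type, EDTA, and no-enzyme tubes will run alongside. From immunoblots I'll calculate phosphotyrosine over total kinase, normalized to the no-enzyme tube. Wild type must drop, and a usable mutant must stay near one.

Only then will I complement, checking folding and abundance. No rescue would point to catalysis. Rescue with EpsD still hyperphosphorylated in cells would favor a noncatalytic job.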